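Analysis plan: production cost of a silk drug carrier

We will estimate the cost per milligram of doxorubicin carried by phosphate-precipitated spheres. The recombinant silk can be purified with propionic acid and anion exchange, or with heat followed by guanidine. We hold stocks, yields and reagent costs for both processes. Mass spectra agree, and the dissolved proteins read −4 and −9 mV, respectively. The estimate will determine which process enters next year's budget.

Measure loading on assembled spheres from each process before calculating costs. Soluble charge can rank them backward, because acid-extracted silk spared guanidine can yield more negative spheres holding over half again as much drug. That evidence is preliminary, so only our own values will enter the model.

We will incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml doxorubicin. Loading equals the fall in dissolved drug concentration times volume, divided by sphere mass. Cost per milligram of spheres, divided by loading in mg/mg, will rank the processes.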